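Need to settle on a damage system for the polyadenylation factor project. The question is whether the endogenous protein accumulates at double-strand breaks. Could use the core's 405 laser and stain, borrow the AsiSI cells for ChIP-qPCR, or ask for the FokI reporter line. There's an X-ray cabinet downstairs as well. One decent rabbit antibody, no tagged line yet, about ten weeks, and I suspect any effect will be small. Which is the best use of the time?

I'd use AsiSI ChIP-qPCR, since defined breaks and population averaging suit a small effect.

1. Spend two weeks checking that the antibody works in ChIP, using active gene 3′ ends and a knockdown control.
2. Compare untreated cells with 300 nM 4-hydroxytamoxifen for one and four hours. Include transcribed and intergenic cut sites, uncut loci, IgG and gamma-H2AX.
3. Run four independent replicates, ideally with Pol II ChIP, because local transcriptional shutdown could mask a gain.

Request FokI now as your fallback if the antibody stains but won't ChIP, as it gives you one marked spot to measure. The laser is better for very early, brief recruitment, but makes mixed lesions. Skip the X-rays, since weak accumulation rarely gives visible foci.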